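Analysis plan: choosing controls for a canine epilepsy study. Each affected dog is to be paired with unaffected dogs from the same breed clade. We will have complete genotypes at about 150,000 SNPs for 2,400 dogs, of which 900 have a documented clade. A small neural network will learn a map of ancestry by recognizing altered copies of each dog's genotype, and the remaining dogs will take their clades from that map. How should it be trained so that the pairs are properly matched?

Most people would first make the copies by hiding random markers, since that never introduces a false genotype. For dog clades on a dense panel, however, masking alone gives about four times the held-out error of randomly flipping alleles. Raising the maximum masking rate from 0.5 to 0.99 does not close the gap. Wrong clades would mean mismatched controls, so flipping will be our main augmentation and masking a supplement.

1. Set aside some documented dogs for evaluation, and code all genotypes as 0, 1 or 2.
2. Make two views of each training dog. For every view, draw fresh flipping and masking rates uniformly from near zero to 0.99. Such unrealistic flip rates are tolerated, although they are not known to be necessary.
3. Flip markers at the drawn rate. A 0 or 2 becomes 1, and a 1 becomes 0 or 2 with equal chance.
4. Apply the mask, then one-hot encode four states, including missing.
5. Pass each view through two convolutional and three dense layers, followed by a three-dimensional output normalized to unit length.
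6. Treat one view as the anchor a, its partner as the positive p, and other dogs as negatives n. For each negative, subtract (a+p+2n)/4 from all three vectors and divide them by the largest resulting length.
7. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives. In dogs, expect about a third of the error of triplet loss.
8. Train with masking only, flipping only and both, repeating across seeds. Assign each reserved dog a clade from its three nearest training neighbors with documented clades. Because our genotypes are complete, expect masking to add little, if anything, to flipping.

If flipping beats masking by more than the spread across seeds, we will keep it as the main augmentation and select controls within the resulting clades. Otherwise, we will match dogs using whichever version assigns clades best.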